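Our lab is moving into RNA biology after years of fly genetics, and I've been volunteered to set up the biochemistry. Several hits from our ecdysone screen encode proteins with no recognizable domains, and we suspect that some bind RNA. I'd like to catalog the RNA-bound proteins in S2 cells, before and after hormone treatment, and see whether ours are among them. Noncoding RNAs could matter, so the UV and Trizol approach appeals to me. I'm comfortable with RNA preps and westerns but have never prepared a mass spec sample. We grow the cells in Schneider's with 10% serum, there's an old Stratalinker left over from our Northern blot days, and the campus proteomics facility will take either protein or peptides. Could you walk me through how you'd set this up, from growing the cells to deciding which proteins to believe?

Trizol separation suits you because it needs no poly(A) tail. Pool labeled cells before extraction, since irradiated interphases also collect more free protein, making nonbinders look enriched against separate controls. Pilot these mammalian conditions by western.

1. SILAC-label in lysine/arginine-free Schneider's without yeastolate, using dialyzed serum. Check incorporation and hormone response. Grow four independent replicates of vehicle and 1 µM 20-hydroxyecdysone, each heavy and light, using about 20 million cells per sample. Match your screen's timing.

2. Rinse attached cells gently with cold PBS, drain, and irradiate heavy cells uncovered on ice at 254 nm. Pilot 150, 300 and 450 mJ/cm², warming the old bulbs first. Choose the lowest dose that recovers a known binder well, with little tubulin.

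3. Mix heavy and light cells equally. Lyse in 1 mL Trizol, add 200 µL chloroform, and spin at 12,000 g for 15 minutes at 4°C. Re-extract the interphase twice.

4. Resuspend in Trizol, emulsify with 7% chloroform, and overlay four volumes of 3.75 M LiCl in 50% isopropanol to precipitate complexes selectively. Invert gently five times with one-minute rests, vortex, pellet, and rinse with 95% methanol. DNase-treat and repeat.

5. Reserve some, digest the rest with RNase A/T1, and submit protein for SP3 cleanup, digestion and SILAC quantification, mentioning any detergent. Request no heavy/light normalization, and include total lysates.

6. Shortlist proteins with at least two peptides and over threefold enrichment (half bound) at 5% FDR, favoring abundant ones. Require sevenfold for hormone comparisons, and correct for total abundance.

7. Believe those whose normal western band strengthens after RNase, since attached RNA retards migration.

Absence or an unchanged band doesn't exclude binding, so also test tagged candidates by CLIP.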